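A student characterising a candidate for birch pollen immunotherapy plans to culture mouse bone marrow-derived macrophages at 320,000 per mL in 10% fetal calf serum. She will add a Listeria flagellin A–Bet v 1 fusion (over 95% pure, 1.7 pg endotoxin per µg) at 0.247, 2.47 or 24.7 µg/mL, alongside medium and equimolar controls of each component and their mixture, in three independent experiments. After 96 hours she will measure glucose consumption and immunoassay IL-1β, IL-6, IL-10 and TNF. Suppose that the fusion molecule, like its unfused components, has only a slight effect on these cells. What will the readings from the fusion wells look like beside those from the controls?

I picture a macrophage settling into serum and meeting a protein that barely stimulates it. It also meets the accompanying endotoxin, at about 0.4, 4 or 42 pg/mL. Serum helps deliver that to CD14 and TLR4 within minutes, so could contamination create a strong response? The lower doses are negligible, and the highest is around the threshold for these cells. It might release a little TNF or IL-6 over the next few hours, but strong cytokine output and a marked glycolytic shift generally need something nearer nanograms per mL. Substantial IL-1β release would also need inflammasome activation.

The cell then spends four days feeding, so I wonder whether every well runs out of glucose. At a rough 1 to 2 pmol per cell daily, consumption totals 1.3 to 2.6 mM, against about 11 mM in RPMI. Even with some proliferation, that leaves room to see a difference.

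I expect the fusion wells to look much like the medium, component and mixture controls, with similar glucose consumption and low or undetectable cytokines, perhaps slightly raised at the top dose. I would only attribute such a small rise to the fusion after comparing it with a matched endotoxin dose.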